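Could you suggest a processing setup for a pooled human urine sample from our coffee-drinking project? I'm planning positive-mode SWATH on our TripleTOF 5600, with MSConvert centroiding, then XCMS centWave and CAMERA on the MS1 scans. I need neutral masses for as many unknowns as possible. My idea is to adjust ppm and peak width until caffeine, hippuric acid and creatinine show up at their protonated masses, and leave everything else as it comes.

Turn off centWave's prefilter before anything else: `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`.

Left at `c(3, 100)`, it throws away traces lacking three scans over 100. With urine on your instrument, that costs about a quarter of known protonated ions and, more damagingly, the adducts and fragments from which CAMERA deduces masses. Your three markers could all appear while much of the sample goes unannotated, and no ppm or width adjustment will fix that. Disabling the filter improves annotation.

Second, relax the `groupCorr` correlation threshold, because a recovered adduct is useless once separated from its partner. You'll annotate more compounds, but there is no agreed best value.

Third, carry single ions forward as possible [M+H]+. Running findMAIN or mzAdan on groups based only on retention time recovers further compounds, with extra candidates to confirm.

Finally, change your test. Add some faint and early-eluting known metabolites to your markers, and choose settings under which their adducts and fragments reach the feature table and give the right masses.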